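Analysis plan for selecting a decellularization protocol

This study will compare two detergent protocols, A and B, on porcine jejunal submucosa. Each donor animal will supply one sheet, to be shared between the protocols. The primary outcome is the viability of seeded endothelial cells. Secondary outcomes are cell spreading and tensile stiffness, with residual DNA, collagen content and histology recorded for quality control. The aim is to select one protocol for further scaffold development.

The protocols will be compared within smooth tissue and within wrinkled tissue from every animal. These regions lie side by side, so sharing a sheet as two lengthwise halves could give each protocol a different material. Smooth tissue can exceed wrinkled by roughly 40 percentage points in day-7 endothelial viability, enough to put detergents in the wrong order. Matching quality control results will not be accepted as evidence of equivalence.

1. After serosa removal, we will photograph each sheet and classify its regions visually. We will cut along their boundary and record thickness and native DNA to support the classification.
2. Pieces from each region of each animal will be randomized between A and B.
3. Cultures will run for at least seven days. Day 7 will be the primary time point, because first-day rankings may not last.
4. Replicate cultures will be averaged. For each animal and region, we will calculate d = viability under A minus viability under B.
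5. Each region's result will be reported as mean d ± t × s/√n. Here n is the number of animals, s is the standard deviation of d, and t is the two-sided 95% critical value with n − 1 degrees of freedom. Regions will be pooled only if their differences agree, with each animal still counted once.
6. We will calculate smooth minus wrinkled viability under each protocol. Existing evidence on this gap is sparse, so no outside value will serve as a correction factor.
7. Stiffness will be analyzed separately for each region and loading direction.
8. We will check that the ranking is consistent among animals and agrees with cell spreading.

Any batch in which protocol coincides with side will be excluded from the ranking. We will inspect its photographs or remnants and repeat it with both protocols in both regions before pursuing chemical explanations. Conclusions will cover only this gut segment and cell type in culture.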